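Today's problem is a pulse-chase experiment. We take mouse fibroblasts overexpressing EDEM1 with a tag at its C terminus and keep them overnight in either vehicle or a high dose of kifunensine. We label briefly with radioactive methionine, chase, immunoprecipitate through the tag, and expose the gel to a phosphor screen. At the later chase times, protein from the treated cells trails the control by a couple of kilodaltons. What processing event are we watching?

Most of you will say mannose trimming, and the arithmetic seems to agree. Leave one to four extra mannoses on each of five glycans, at 162 daltons apiece, and you gain 0.8 to 3.2 kilodaltons.

But something else happens during a chase. EDEM1 gradually loses its signal sequence, so there is a heavier, membrane-anchored form as well as a soluble one. A signal sequence is worth around two to four kilodaltons. Your phosphor screen records either change as the same small step. And after extended kifunensine treatment, EDEM1 can lag behind its control even with the N-glycans stripped away, which mannose cannot explain.

So here is the experiment that matters most. At each chase time, denature the control and treated immunoprecipitates and digest half of each with PNGase F. Your C-terminal tag will have recovered both forms. Put all four portions on one gel, with the digested ones in neighboring lanes, and make sure that no partly digested ladder remains. Measure the separation without enzyme, then subtract the separation with enzyme. That is roughly what the glycans contribute. If digestion closes the gap, you may attribute it to N-glycans.

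Suppose it stays open. Prepare microsomes, hold them on ice for 30 minutes in 0.1 M sodium carbonate at pH 11.5, and ultracentrifuge through a sucrose cushion. Calreticulin should be released, while calnexin should pellet. A retained anchor predicts that treatment moves more of your EDEM1 into the pellet. Aggregates go there too, so test solubility separately in 1% Triton X-100. Finally, look for the signal sequence itself by N-terminal mass spectrometry on an unlabeled preparation.

Until then, delayed cleavage is a hypothesis. Another modification could be involved, and mannose may be retained at the same time. Bear in mind also that the evidence is narrow. For endogenous protein or a short treatment, let your own digest tell you whether the effect occurs.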